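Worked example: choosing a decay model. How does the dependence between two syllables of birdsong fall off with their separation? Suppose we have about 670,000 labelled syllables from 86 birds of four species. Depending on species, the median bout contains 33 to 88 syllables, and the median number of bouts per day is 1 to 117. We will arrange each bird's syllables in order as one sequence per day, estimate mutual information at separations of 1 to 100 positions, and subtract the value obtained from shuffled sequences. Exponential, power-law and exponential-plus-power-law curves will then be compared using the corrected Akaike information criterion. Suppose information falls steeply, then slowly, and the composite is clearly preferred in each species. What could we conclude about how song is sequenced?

The obvious reading is that song has two kinds of structure: local transitions, whose influence fades quickly, and longer-range dependence that a simple Markov chain describes poorly. Could joining bouts have manufactured the slow component? Many distant pairs do straddle a silence. However, joining unrelated bouts mainly dilutes information, so a sustained tail needs some real relationship between syllables. Moreover, one species typically contributes just one bout per day, leaving few joins, and it favours the composite too. Joining is therefore an unlikely explanation for the shared shape. The reading holds: song combines short-range sequencing with longer-range organisation, compatible with hierarchy, although the curve alone cannot identify the mechanism.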